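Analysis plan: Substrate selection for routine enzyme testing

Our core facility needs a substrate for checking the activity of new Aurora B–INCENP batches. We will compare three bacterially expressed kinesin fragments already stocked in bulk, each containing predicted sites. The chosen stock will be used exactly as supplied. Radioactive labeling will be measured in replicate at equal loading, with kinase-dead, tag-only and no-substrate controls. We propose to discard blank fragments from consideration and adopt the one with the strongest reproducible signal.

The proposed ranking is appropriate. Blank fragments need a second look when the goal is to find sites, since with Aurora B and one kinesin a negative fragment contains a shorter piece that labels well.

Here the stock itself is the reagent, and we will draw no conclusion about sites in native kinesin. A fragment that stays blank is unsuitable whatever the cause, so testing shorter pieces would not alter our choice. We will count bands absent from all three controls, drop the negative stocks and adopt the strongest reproducible substrate.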